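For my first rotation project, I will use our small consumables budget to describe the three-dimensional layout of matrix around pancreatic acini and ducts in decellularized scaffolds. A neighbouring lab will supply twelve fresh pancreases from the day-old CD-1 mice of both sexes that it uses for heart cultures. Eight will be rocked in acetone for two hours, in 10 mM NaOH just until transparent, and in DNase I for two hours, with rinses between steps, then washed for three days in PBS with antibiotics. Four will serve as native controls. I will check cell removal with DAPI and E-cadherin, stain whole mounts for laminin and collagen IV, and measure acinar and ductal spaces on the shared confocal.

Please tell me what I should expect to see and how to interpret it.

The native pancreases should show thin laminin and collagen IV outlines around small acinar clusters, branching ducts and vessels. The treated ones are likely to be much harder to read, and may end up as soft wisps or fragments with crumpled sheets of staining.

Incomplete cell removal is a lesser worry, since the organs are tiny and DAPI and E-cadherin will reveal much of what transparency alone would miss. Antibody penetration should be manageable at this size, and mixing the sexes is unlikely to matter. Alkali may strip some laminin, but comparison with native staining would expose that.

The harder question is whether an emptied acinus keeps its shape. A day-old pancreas has very little fibrillar collagen, and its delicate basement membranes are held open largely by the cells inside them. Once those are gone, three days of washing and then mounting could fold, flatten or disperse what remains, with acetone shrinkage and residual digestive enzymes adding to the damage. Larger ducts may survive better than acini. I cannot be sure how severe this will be, but a collapsed scaffold could be free of nuclei, stain brightly for both proteins and pass every planned check. Small or missing spaces would then reflect processing, and measuring only the open ones would favour the sturdiest structures. An empty space also corresponds to a whole acinus or duct, so its native counterpart is the basement membrane outline rather than the lumen.

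Make the native whole mounts your main description of the layout, since they show the matrix in place, with E-cadherin helping to distinguish ducts from vessels. Take just two pancreases through decellularization before collecting the other six. If their outlines match the native ones in size and roundness, continue. If they collapse, report that as a limit of this preparation and image the remaining six intact.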